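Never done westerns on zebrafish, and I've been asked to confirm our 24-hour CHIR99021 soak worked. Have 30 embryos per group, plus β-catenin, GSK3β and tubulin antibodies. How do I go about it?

Blot for β-catenin, normalised to tubulin, and look for an increase over DMSO-treated siblings. The main difference from cultured cells is that you need to remove the yolk, whose proteins overload the gel and run close to β-catenin. Check first that your antibodies recognise zebrafish.

Photograph the embryos before lysis. Early treatment typically gives small or absent eyes and a reduced forebrain, which is useful independent evidence, although later treatment may not. Split each group into three pools of ten, remembering that pools from one clutch do not replace independent clutches.

Dechorionate with forceps if they have not hatched, and anaesthetise in tricaine. Pipette each pool through a 200 µl tip in cold calcium-free Ringer's with protease inhibitors until the yolk disperses. Spin at 300 g for 30 to 60 seconds, wash once and remove the liquid. Practise on spare embryos, because it is easy to lose tissue. Homogenise in about 30 µl of SDS sample buffer, heat at 95°C for five minutes and spin down the debris.

Load two or three embryos' worth per lane on a 10% gel, with a mammalian cell lysate as an antibody control. Check the transfer with Ponceau, block in 5% milk and incubate with primary overnight at 4°C, starting at 1:1,000 unless the datasheet says otherwise. Expect β-catenin near 90 kDa, tubulin near 50 and GSK3β near 47. Cut the membrane at about 70 kDa to probe β-catenin and tubulin together, and use a separate blot for GSK3β. That one is optional, since CHIR99021 inhibits activity and the amount of GSK3β is neither proof of inhibition nor a safe loading control. The drug can lower it, though it may not in zebrafish, so a weaker band with even tubulin is no reason to reject the soak.

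The β-catenin increase may be modest because much of it sits at cell junctions, so a flat blot does not mean the soak failed. The best fallback is axin2 qPCR, and I would freeze one pool per group for that before deyolking. A Wnt reporter line is quicker still if your facility has one.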